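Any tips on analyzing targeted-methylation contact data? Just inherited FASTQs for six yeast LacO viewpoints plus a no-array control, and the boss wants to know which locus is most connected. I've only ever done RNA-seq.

Treat it like ChIP-seq, and don't rank loci by raw peak count, which depends heavily on depth, labeling efficiency and array placement.

1. Find out the protocol, array positions, replicates and batches, and whether the control expresses the methyltransferase. The steps below suit methylated-DNA pulldowns. For DpnI-based DamID, count by GATC fragment, and for bisulfite data, use Bismark.
2. Trim with fastp, align to sacCer3 with Bowtie2, and keep reads with mapping quality of at least 30. Mask rDNA, Ty elements, telomeric repeats and genes used in the constructs.
3. Inspect normalized tracks in IGV. Each strain should peak at its own array, and the control at none, which quickly exposes swaps and failures.
4. Count reads per nucleosome-depleted region, since fixed bins dilute the signal, and compare each viewpoint with the control in DESeq2, much as for RNA-seq. Without replicates, use descriptive log ratios.
5. Exclude about 50 kb on either side of each array, then summarize same-chromosome and interchromosomal enrichment separately. Repeat after downsampling to equal depth.
6. Note each array's distance to the nearest nuclear pore attachment site, using public Mlp1 ChIP-seq peaks. Arrays within about 3 kb may detect far fewer distant contacts despite good local signal, probably because tethering limits movement, so compare loci at similar distances.

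Show your boss distant signal plotted against local enrichment for all six, labeled with those distances. If the two signals rise together, the ranking may just reflect labeling strength. A locus reproducibly above that trend is your best candidate, though proximity to a centromere or telomere can explain it, since both cluster.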